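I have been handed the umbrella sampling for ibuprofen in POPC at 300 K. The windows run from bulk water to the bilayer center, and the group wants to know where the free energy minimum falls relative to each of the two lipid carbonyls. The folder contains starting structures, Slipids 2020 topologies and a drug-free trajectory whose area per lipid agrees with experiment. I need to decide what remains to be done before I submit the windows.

A rushed profile would locate the minimum against misplaced carbonyls. The 2020 parameters level the two esters and roughly quadruple the sn-1 order error while leaving the area intact. I will therefore run a matching drug-free bilayer with original Slipids. For both, I need each chain's order against NMR, any sn-1 C2 or C3 hydrogen splitting above 0.02, and the ester distances from the center. I want |z(sn-2)| − |z(sn-1)| positive beyond its block-averaged uncertainty. That should favor the original. Effects on ibuprofen are untested, so I will repeat key windows with both.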